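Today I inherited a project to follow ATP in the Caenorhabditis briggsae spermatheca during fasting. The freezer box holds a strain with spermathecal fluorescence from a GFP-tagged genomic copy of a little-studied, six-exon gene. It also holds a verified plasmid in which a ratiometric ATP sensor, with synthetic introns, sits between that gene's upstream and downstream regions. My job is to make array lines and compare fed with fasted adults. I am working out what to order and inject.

A genomic reporter's pattern reflects all the DNA it contains, including introns. Our strain therefore does not tell me that the flanks suffice, and the sensor plasmid has lost all five native introns. In C. elegans, the glb-12 flanks need their native introns for somatic gonad expression, and synthetic ones cannot stand in. If my gene is similar, I could spend weeks collecting marker-positive lines with dark spermathecae.

For glb-12, the introns work when co-injected as separate fragments, probably because everything joins into one array. That explanation is unproven, the effect is unquantified, and I cannot assume it carries over to another gene or species. Primers are cheap, though, so I will try it with controls.

1. I will confirm from the reporter map exactly which native sequences the sensor lacks.
2. Not knowing which intron might matter, I will amplify all five from C. briggsae genomic DNA as short products and purify them. Close neighbors can share a product.
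3. I will amplify the sensor cassette out of the plasmid too, since the precedent is for linear constructs.
4. My mix will contain the cassette at 50 ng/µL, each fragment at 2–6 ng/µL, and myo-2p::mCherry at 2.5 ng/µL. Any carrier gets reduced by the amount of fragment added.
5. I will inject a second mix without fragments and recover several lines from each.
6. I will examine at least ten animals per mix, across those lines, next to the genomic reporter. Only spermathecal signal counts as success.
7. Because arrays are mosaic, fed and fasted ratios will come only from animals clearly expressing there.

If the flanks work alone, I can drop the fragments. If the fragments are needed, they go in with every later construct that uses these flanks without the native introns. If neither mix works, I will build the introns into the cassette, as single-copy insertion would also require for any that are needed.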